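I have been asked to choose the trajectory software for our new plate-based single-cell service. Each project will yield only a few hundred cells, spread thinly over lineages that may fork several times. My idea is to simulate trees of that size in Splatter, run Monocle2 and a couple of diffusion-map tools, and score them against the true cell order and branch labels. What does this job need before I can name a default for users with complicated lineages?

I should benchmark on PROSSTT as well as Splatter, and back a tool only if its advantage holds on both.

With largely default count settings, embedded Splatter trees often have tips and forks lying close to earlier segments, which tools may wrongly join. Monocle2's pseudotime accuracy drops considerably as these short-circuits multiply, while diffusion maps hold up. On sparsely sampled PROSSTT trees, tools using Monocle2's DDRTree embedding take the pseudotime lead on more complex trees, except the very largest. Diffusion maps assign branches best on both. Settings tuned to our plates may behave differently, so I need to check.

First, I'll match the bifurcation range and cells per branch across simulators and run every tool on both.

Second, I'll keep N + 1 dimensions for N branches. That is workable, though not shown to be best, and extra dimensions might add noise.

Third, I'll report pseudotime and branch accuracy at each bifurcation count, with Splatter trees beyond four bifurcations listed separately. That only partly protects me, since DDRTree tools assign branches worse even on small Splatter trees than on PROSSTT.

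Why do the branches end up so close? Probably they diverge too little, but that is only partly tested. Noise or embedding could be merging properly separated branches. I need two simulators either way, but the cause matters before I discard trees, because I could be hiding a real weakness.

So, fourth, before dropping trees or trusting a Splatter-only win, I'll measure noise-free gaps between non-adjacent branches, divided by branch length, in several simple and complex trees. If they are much smaller than in matched trees built to diverge, I'll regenerate those trees or report them separately. If similar, I'll keep them and count nearest-neighbour links between non-adjacent branches in normalized counts and each embedding. Excess links point to noise or embedding, without proving that overlap costs accuracy.

I'll count such a win if the noise-free branches are well separated, and otherwise label it specific to those simulations.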